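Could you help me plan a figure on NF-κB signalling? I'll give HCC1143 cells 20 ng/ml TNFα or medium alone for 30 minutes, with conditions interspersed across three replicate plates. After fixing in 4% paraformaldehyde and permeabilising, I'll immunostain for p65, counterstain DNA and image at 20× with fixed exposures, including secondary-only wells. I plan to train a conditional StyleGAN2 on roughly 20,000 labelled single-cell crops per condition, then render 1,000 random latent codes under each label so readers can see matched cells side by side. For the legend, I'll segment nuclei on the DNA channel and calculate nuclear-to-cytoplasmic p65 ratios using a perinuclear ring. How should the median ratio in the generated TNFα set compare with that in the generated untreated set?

The generator can only reproduce what is in the crops, so I would start with the biology. TNFα triggers IκBα degradation and frees p65 to enter the nucleus. A dose of 20 ng/ml is strong, and 30 minutes is near the usual first peak, before newly made IκBα returns much of the p65 to the cytoplasm.

One possible concern is that triple-negative breast lines such as HCC1143 can have some basal NF-κB activity. To erase the contrast, though, p65 would need to be almost maximally nuclear at rest. Modest basal activity leaves a large cytoplasmic pool available to move, so it would only narrow the gap.

The other is that the generator might ignore its label, or keep cells with the same latent code too similar. That would matter for a faint or rare phenotype. Here, translocation is a large intensity change in most cells, and with 20,000 crops per class, the discriminator should readily penalise a treated population with dark nuclei. Sharing a code tends to preserve shape and layout while the label changes p65 localisation. Because you segment on DNA, the masks should not follow that change.

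The median nuclear-to-cytoplasmic ratio should therefore be clearly higher in the generated TNFα set. As a rough guide, I would expect untreated cells at or below 1 and treated cells around 1.5 to 3, depending on background subtraction and ring placement, with some overlap between individual cells. For the legend, give the real-cell medians from the same pipeline alongside the generated ones, and describe the pairs as synthetic cells sharing a latent code.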